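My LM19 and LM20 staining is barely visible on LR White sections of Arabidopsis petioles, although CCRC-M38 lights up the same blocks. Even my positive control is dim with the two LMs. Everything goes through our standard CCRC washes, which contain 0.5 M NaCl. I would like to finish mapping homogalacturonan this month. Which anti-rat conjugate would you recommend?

Try your current conjugate with less salt first. CCRC-strength washes can compromise LM binding, and your positive control went through them too. Dilute the secondary and wash the LM slides in 100 mM NaCl, 10 mM potassium phosphate, pH 7.2, leaving CCRC-M38 unchanged. The evidence is anecdotal, so run otherwise identical neighboring sections at 0.5 M, with positive and no-primary controls under both conditions. If wall-specific fluorescence comes back, redo your mapping at 100 mM. If the positive control fails in both, investigate the conjugate and primaries.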